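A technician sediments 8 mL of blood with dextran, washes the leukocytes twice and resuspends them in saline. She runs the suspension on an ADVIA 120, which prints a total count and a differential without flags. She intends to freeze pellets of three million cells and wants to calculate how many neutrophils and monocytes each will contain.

Multiplying by the printed percentages would overstate monocytes and understate neutrophils. Isolation makes neutrophils release myeloperoxidase, the enzyme this analyser classifies them by. If a fraction f enters the monocyte gate, true proportions N and M become N(1 − f) and M + fN. Their sum is conserved, but f is unknown, so the printout cannot recover either.

She should therefore take only the total concentration C, from the unaffected nuclear (baso) channel, and pellet a volume of 3,000,000/C. Fractions from a stained cytospin or lineage-marker flow cytometry, multiplied by three million, give her answer.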